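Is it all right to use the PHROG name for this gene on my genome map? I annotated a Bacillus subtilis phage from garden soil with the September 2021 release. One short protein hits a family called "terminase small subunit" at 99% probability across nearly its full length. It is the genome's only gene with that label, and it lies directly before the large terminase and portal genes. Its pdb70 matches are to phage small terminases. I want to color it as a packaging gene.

The usual practice is to copy the best family's name, and its weakness is that a high score only establishes membership. If the family was misnamed, every member gets the wrong function with equal confidence.

That becomes a real concern when a normally single role appears twice, the neighbors belong to another pathway, and structural matches suggest a different job. In your release, phrog_800 is an example. It is called a small terminase, yet in Kuttervirus it occurs far from the usual terminase pair, among nucleotide metabolism genes, and matches deoxynucleoside kinase structures. Together, those clues justify overriding the label with a putative kinase assignment.

Your gene is the sole small terminase candidate, and it sits right beside the large subunit, where one is expected. The structural matches support the same function. Nothing here competes with the family name.

So go ahead and label it "terminase small subunit" and color it with the packaging genes. Give the PHROG release in your methods and describe the function as predicted, as you would for any sequence-based annotation.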